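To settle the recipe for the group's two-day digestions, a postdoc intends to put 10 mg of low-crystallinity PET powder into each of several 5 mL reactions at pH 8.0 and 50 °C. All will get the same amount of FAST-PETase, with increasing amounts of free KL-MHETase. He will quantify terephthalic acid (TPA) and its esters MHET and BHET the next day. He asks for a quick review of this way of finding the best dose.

Move the deciding measurement to 48 hours, and include tubes containing only FAST-PETase. With this pair, a next-day reading gives the wrong ranking for a two-day process. The more KL-MHETase a tube holds, the less PET it has broken down at 24 hours, although its TPA is purer. An intermediate dose, about one molecule per three of FAST-PETase, moves ahead only in the last twelve hours or so. The present plan would make that dose look like a loss.

Because labs have had differing results, have the run double as a local check. Prepare triplicates at KL-MHETase to FAST-PETase molar ratios of 0, 1:3 and 1:1, and sample on both days. For these tubes, conversion is 192.2 g/mol × total moles of (TPA + MHET + BHET) ÷ 0.010 g. List TPA's share of that total separately, since a clean product can conceal a slow digestion.

Adopt the blend that most exceeds the control at 48 hours, whether or not it lagged earlier. If both remain behind, try a smaller dose next.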